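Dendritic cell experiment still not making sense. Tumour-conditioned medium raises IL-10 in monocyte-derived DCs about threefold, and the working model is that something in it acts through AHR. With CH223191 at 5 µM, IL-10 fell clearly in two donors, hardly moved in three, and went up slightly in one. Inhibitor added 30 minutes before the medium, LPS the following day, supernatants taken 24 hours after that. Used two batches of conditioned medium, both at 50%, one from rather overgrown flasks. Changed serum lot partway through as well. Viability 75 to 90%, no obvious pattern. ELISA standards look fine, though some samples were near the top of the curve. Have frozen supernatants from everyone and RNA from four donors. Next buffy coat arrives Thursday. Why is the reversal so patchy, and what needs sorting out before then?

My best bet is that the conditioned medium batches differ, with real donor variation on top. Overgrown cultures yield more lactate and often more PGE2, both of which can raise IL-10 independently of AHR. The serum change could also shift background AHR activity. Start by lining up each donor's response against medium batch and serum lot, although six donors can only give a hint.

Before Thursday, rerun the frozen supernatants at two dilutions, such as 1:5 and 1:20, keeping each donor on one plate. Compression near the top of the curve could be hiding real decreases.

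Then measure CYP1A1 and CYP1B1 in your four RNA sets. If the inhibitor suppresses them while IL-10 stays high, that donor's IL-10 is probably largely AHR independent. If they stay induced, blockade is incomplete, which is plausible over 48 hours. If conditioned medium never induced them, the model needs questioning, though late sampling can miss a transient response.

For Thursday's donor, use one serum lot and compare both batches side by side, with 50% unconditioned medium as the control. Give each DMSO or CH223191 at 5 and 10 µM, redosing with LPS, and take RNA four to six hours after adding the medium. Freeze spare monocytes for repeats.

If blockade remains incomplete, try GNF351 or AHR knockdown before ruling out AHR, since CH223191 can block some agonists poorly even in excess. This varies between systems and may not apply in DCs, so check whether it blocks CYP1A1 induction by 1 nM TCDD while sparing induction by your medium. For later donors, pool and aliquot medium from subconfluent flasks.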